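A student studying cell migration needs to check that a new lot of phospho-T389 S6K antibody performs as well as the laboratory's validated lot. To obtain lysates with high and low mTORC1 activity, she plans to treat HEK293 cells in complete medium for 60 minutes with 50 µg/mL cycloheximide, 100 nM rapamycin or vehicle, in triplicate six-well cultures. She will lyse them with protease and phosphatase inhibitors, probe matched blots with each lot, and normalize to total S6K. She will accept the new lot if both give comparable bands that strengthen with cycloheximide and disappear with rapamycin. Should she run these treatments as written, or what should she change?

Comparing phosphospecific antibody lots requires lysates that differ reliably at the target site, contain similar amounts of the protein, and are presented identically to both lots. HEK293 cells in complete medium suit this purpose, since serum and amino acids sustain readily detectable S6K phosphorylation. T389 depends directly on mTORC1, and 100 nM rapamycin for an hour is ample to remove nearly all of that signal.

Cycloheximide might seem an odd stimulus because it blocks translation. However, halting protein synthesis spares intracellular amino acids and thereby activates mTORC1, so increased T389 phosphorylation is the expected response at this dose and time. That effect would confound an experiment using the drug merely to stop synthesis, but here it supplies the intended high signal. Basal activity in complete medium may limit the size of the increase, although both lots will see the same increase, and rapamycin provides the wide contrast needed to judge specificity.

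Loss of S6K protein during the block is unlikely to matter, because the kinase is stable over an hour and total S6K is measured anyway. Toxicity and rapamycin's effects on mTORC2 generally require longer exposure. Any effect of either drug on migration is irrelevant, since these cells serve only as a source of antigen.

The readout also fits the purpose. Matched blots keep culture variation from masquerading as a lot difference, phosphatase inhibitors preserve the epitope, and triplicates show the ordinary scatter. The validated lot itself reveals whether the treatments worked, so a weak biological response would not be mistaken for a defective new antibody.

She should run the treatments as written and apply her stated acceptance criteria. The design is very likely to give a clear, fair comparison of the two lots.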